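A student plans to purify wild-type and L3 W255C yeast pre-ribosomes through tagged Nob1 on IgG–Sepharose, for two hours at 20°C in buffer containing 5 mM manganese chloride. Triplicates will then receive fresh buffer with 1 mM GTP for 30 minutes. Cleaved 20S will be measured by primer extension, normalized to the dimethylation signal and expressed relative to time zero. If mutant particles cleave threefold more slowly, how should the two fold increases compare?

The comparison depends on when cleavage really starts. Nob1 is already bound to its substrate, and 5 mM manganese at 20°C supports its activity. Your particles therefore have 120 minutes to react before the nominal time zero, against only 30 minutes afterward. GTP stimulates cleavage, but you cannot assume that nothing happens without adding it, especially in a lysate carrying its own nucleotides.

That puts the mutant's defect into the denominator. Suppose, for illustration, that wild type cleaves 3% during purification and another 6% with GTP. A threefold slower mutant cleaves 1% and then 2%. Both show a threefold increase, because the rate difference cancels. Normalizing to dimethylation corrects for RNA recovery but does not undo this.

Substrate can also run out, since each particle cleaves only once. If wild type reaches 60% during purification, the mutant reaches roughly 26%. If GTP then accelerates both fourfold, they finish at roughly 84% and 46%. The increases are about 1.4-fold for wild type and 1.7-fold for the mutant, so the slower strain looks better.

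The expected difference would survive if time zero were dominated by an equal background in both strains, or if the defect affected only the GTP-stimulated step. Washing away early product could also lessen the cancellation, though it would not restore spent substrate. None of these is safe to assume when the purification lasts four times as long as the assay.

I would expect similar fold increases, possibly a larger one in the mutant, even with a real threefold defect. Have the student purify cold, as briefly as practical, with magnesium and no manganese, then start the reaction by adding manganese and GTP at 20°C. Sample at about 0, 2, 5, 10 and 30 minutes, and compare initial slopes of background-subtracted product per starting 20S. The mutant slope should then be about one third of wild type.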